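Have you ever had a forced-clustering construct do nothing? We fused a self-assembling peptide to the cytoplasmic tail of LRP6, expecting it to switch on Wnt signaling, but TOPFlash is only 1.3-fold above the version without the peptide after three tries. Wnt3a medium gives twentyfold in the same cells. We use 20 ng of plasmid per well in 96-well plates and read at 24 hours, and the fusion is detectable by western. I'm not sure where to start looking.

Forced clustering can fail, and I'd first suspect that your fusion is stuck in the ER, which a western signal doesn't exclude.

- Check delivery by surface staining or biotinylation. If it's poor, cotransfect the chaperone MESD.
- Overexpressed LRP6 signals by itself, potentially masking a gain. Compare both constructs with empty vector, titrating from 1 to 20 ng.
- The peptide may not cluster, or may obstruct the tail. Look for phospho-Ser1490 and puncta, though small clusters can look diffuse, and try a flexible linker of 15 to 25 residues. Short β-sheet tags such as Y15 can assemble poorly at the extreme C-terminus, so if your fusion ends in one, test whether adding HA after it helps.

Start with one titration plate, with and without MESD and Wnt3a. Include constitutively active LRP6 lacking its ectodomain as a positive control. If the fusion reaches the surface but stays silent after these changes, switch to drug-induced FKBP oligomerization, which gives you a baseline from the same construct.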